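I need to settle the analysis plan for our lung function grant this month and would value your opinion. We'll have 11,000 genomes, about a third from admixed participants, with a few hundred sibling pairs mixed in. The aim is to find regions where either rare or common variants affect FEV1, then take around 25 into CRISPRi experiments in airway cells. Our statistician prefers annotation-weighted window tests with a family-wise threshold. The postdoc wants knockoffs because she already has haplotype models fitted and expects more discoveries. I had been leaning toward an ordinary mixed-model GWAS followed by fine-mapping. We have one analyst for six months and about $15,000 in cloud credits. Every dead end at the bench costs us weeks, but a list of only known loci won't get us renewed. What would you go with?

I'd make your statistician's annotation-weighted window tests the primary analysis, within a mixed model that also gives you single-variant tests, and then fine-map. That covers rare and common variants, fits one analyst's time, and keeps false leads low when each costs weeks.

STAARpipeline does both scans from one null model. Use ancestry PCs and a sparse kinship matrix for the admixture and siblings, adjust for age, age squared, sex, height, smoking and batch, and rank-normalise the residuals. Prespecify about 5 × 10⁻⁹ for single variants and a family-wise threshold for 2 kb sliding windows. Condition on known lung function variants, then fine-map common signals with SuSiE using your own LD.

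The catch is that 11,000 people are unlikely to yield 25 new loci by any method, given that published lung function GWAS include hundreds of thousands. I'd frame novelty around new causal variants, target genes and mechanisms. Your admixed participants help here, because their different LD can narrow known signals. Plan roughly 15 to 20 targets at well-supported loci with unresolved genes and five to ten at new or suggestive ones. Require support in an independent cohort such as UK Biobank or TOPMed, and favour open chromatin in airway cells, since a real FEV1 signal may act in another tissue.

Knockoffs could supply that exploratory tier, capped at about a month's work. Some of their extra discoveries come from the looser error criterion, and a 10% FDR overall can be much higher among the novel hits. Your postdoc's haplotype models are probably hidden Markov models. Knockoffs from these can exceed the target FDR when windows are scored by marginal p-values, even for common variants, possibly because they underreproduce LD with causal variants. For those scores, I'd use sequential regression knockoffs, as in KnockoffScreen.

I'd promote knockoffs only if simulations on your actual genotypes show calibration with admixture, siblings and rare variants, along with better power. Test the generator and score together using planted causal variants, since permuted traits leave no signal to leak into null windows. Ordinary GWAS plus fine-mapping is the fallback if time shrinks, at the cost of most rare-variant power.

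Allow two months for QC and annotation, two for scans, and two for replication and target selection. The credits should suffice if you start from joint-called genotypes, but cost one chromosome first and reserve a third for reruns.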